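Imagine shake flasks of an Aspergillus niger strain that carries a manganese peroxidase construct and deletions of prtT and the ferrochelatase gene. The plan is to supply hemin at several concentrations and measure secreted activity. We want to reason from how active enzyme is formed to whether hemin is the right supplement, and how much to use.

Active enzyme requires one heme per protein, and available heme equals what the cells make plus what they import. When ΔprtT cells make their own, soy or milk can match hemoglobin's boost, although labs' results differ and each strain needs checking.

This strain lacks ferrochelatase, the final enzyme of heme synthesis, so the first term is zero. All its heme must be imported, and no heme-free protein can replace that. Supply fresh hemin as planned, subtract readings from the same mutant without the construct at each dose, and use the lowest dose giving maximal activity.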